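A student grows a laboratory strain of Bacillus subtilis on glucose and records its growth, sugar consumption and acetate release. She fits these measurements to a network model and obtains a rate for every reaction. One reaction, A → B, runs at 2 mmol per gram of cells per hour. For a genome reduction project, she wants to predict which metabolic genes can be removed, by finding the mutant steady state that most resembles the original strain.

Fitted rates like hers arise by balancing metabolites: the software finds fluxes that, multiplied by the reaction coefficients, account for the measurements. Each flux thus reflects both the cells and the model author's notation.

**1. Why is summing flux differences a poor measure of resemblance?**

Suppose a deletion halves her example reaction, from 2 to 1. Linear and quadratic MOMA each charge a penalty of 1. Written as 0.1 A → 0.1 B, the same reaction falls from 20 to 10, and the penalties become 10 and 100. The solver now prefers to disturb other pathways. A gene can thereby switch between dispensable and essential with no change in chemistry.

**2. What should she calculate?**

She should compare metabolite turnovers, as in Minimization of Metabolites Balance. Production of B falls from 2 to 1 under either notation.

She begins by replacing reversible reactions with nonnegative forward and backward parts, in both matrix S and reference w. She defines tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ for all internal metabolites, retaining cofactors. Her linear program minimizes Σₘ(pₘ + nₘ), where tₘ(v) − pₘ + nₘ = tₘ(w) and pₘ, nₘ ≥ 0. It also enforces Sv = 0, the bounds and zero flux in deleted reactions. Among solutions at that minimum, she selects the smallest Σ|vᵢ − wᵢ|/|wᵢ|, leaving out terms with wᵢ = 0. Its biomass flux is her prediction.

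**3. What must she verify before trusting it?**

Growth and distance should be identical after she multiplies some reactions by a factor and divides their bounds and reference rates by it. No reaction should fake turnover by flowing in both directions, which binary variables can prevent. Maximizing and minimizing biomass at the best distance reveals whether growth is unique. Because her measurements leave internal rates uncertain, she should try equally well-fitting references, expect a sizable minority of predictions to be at risk, and consider carbon-13 labeling. Finally, biological validation of the method is sparse, so she should test it on known essential genes.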